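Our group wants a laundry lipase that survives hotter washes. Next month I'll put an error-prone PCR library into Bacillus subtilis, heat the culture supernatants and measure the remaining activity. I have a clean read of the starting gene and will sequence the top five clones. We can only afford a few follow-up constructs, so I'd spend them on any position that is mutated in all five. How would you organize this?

Spend a little on sequencing about four random, unscreened clones first, taken from the same Bacillus pool that supplies your screen. Error-prone PCR libraries can carry one mutation in most members before any screening. That is known from selection in yeast and is untested for a setup like yours, but it could waste your whole construct budget. A useless change in 90% of the pool would be in all five hits about 60% of the time, and your clean starting read does not measure the pool.

If the random clones have the change that unites your hits, count it as likely background. Direct your constructs toward the hits' differing mutations, such as neighboring substitutions that alter charge in the same way. If they don't have it, it remains worth a construct.

Before crediting any change, make it alone in the sequence-verified lipase and compare heat survival. If an unshared one disappoints, retry it with the shared change, against the shared change alone. Keep those that retain more activity than their respective controls.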